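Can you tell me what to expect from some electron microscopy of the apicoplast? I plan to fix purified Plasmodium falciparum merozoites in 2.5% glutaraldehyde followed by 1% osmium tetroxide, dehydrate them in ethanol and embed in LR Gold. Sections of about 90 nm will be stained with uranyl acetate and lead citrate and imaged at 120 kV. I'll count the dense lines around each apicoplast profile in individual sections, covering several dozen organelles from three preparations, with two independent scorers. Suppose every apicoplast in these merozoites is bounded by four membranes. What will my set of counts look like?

An electron micrograph projects the whole section thickness onto one plane, so membranes appear separate only where they run nearly parallel to the beam. As rough estimates, each membrane is 5 to 7 nm thick, the gaps are a few to 10 nm, and a merozoite apicoplast is 150 to 250 nm across. The microscope easily resolves such gaps, but the 90 nm section is ten or more times thicker than they are wide.

Merging in projection is consequently a large effect. A membrane tilted by only 3 degrees shifts sideways by about 5 nm through the section, and one tilted by 6 degrees shifts by about 10 nm, enough to obscure a gap. Curvature adds to this. For a radius of 100 nm, even a central section includes about 10 nm of sideways displacement, and off-centre cuts include much more. Only favourable stretches, such as a tubular region cut squarely or a place where the membranes have parted, will show all four. Closely apposed pairs may appear as one thick line even there.

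Preparation pushes the count the same way. Osmium retains much of the lipid, but ethanol dehydration and acrylic embedding can still cause extraction and shrinkage, weakening lines and closing gaps. Overcounting, from resolved bilayer leaflets or adjacent mitochondrial membranes, should be less common. The two scorers may agree well because both see the same merged lines.

The counts should therefore be mixed and biased below four, probably with mostly twos and threes, a minority of clear fours, and some single bands or unscorable profiles. The number will often vary around one profile. Neither the mean nor the mode will reliably give the true membrane number, and low counts would not show that some apicoplasts have fewer membranes. Thinner sections and tilting will help, while electron tomography, ideally of high-pressure-frozen or vitrified cells, is the best way to demonstrate all four.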